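A worm biologist would assume that the brightest spots after feeding fluorescent fatty acid are gut granules, as in ordinary late larvae. In newly dormant daf-2 larvae, however, most are lipid droplets, possibly because these animals stockpile fat. An identification rule can fail when the specimen's contents change.

Exercise.

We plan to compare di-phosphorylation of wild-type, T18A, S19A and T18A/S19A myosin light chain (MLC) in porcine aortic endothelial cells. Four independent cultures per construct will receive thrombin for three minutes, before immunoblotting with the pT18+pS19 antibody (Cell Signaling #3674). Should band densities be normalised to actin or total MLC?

Solution. Either ratio trusts a signal to keep its meaning in altered material, where other species may produce it. Like dormancy, mutation changes what is available for labelling. Here the counterpart of the droplets is MLC phosphorylated only at T18, so either denominator would award S19A di-phosphorylation that it lacks.

Although apparently strict in native lysates and immunofluorescence, this antibody gives blot bands for both wild type and S19A, and none for T18A or the double mutant. Instead, separate the forms on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, and probe for total MLC. From the bottom, bands carry zero, one and two phosphates. Tag the constructs identically and use a vector control to exclude endogenous MLC bands, then for each culture divide the top tagged band's density by the sum of all three tagged forms.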